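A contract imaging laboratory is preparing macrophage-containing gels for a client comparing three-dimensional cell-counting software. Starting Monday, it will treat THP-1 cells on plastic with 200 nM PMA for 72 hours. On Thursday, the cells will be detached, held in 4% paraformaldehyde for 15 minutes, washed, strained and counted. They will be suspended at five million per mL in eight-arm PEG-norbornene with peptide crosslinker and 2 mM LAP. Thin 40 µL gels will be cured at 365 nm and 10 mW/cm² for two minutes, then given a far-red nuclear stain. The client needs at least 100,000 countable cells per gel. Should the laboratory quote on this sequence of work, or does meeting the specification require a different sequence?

Five million cells per mL in 40 µL gives me 200,000 cells per gel, so half could be lost or uncountable before the specification fails. PMA stops proliferation and makes THP-1 cells adherent and somewhat clumpy, which will cost yield at detachment. But the count comes after detachment, washing and straining, so those losses affect how many flasks are needed without reducing the number loaded into each gel.

LAP and 365 nm light generate radicals as well as curing the gel, and with living macrophages I would consider oxidative injury. These cells are already fixed, however, and the client only needs nuclei to count. Paraformaldehyde could react with the peptide's thiols if carried over, but the washes remove free fixative before the cells meet the precursor. Fixation also adds some autofluorescence, mostly at wavelengths well short of the far-red channel.

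Could the cells or the cure compromise imaging? At this density the cells occupy only around one or two percent of the volume, too little to shade a thin gel seriously or disrupt its network. The dose is 1.2 J/cm², which with 2 mM LAP is ordinarily ample for thiol-norbornene curing, and gelation within seconds leaves little time for settling under the lamp. The dye arrives afterwards, so it escapes bleaching by the light and radicals. A small nuclear stain should diffuse readily through the gel, and common far-red ones label fixed cells well. Typical cell spacing is near 60 µm, so occasional doublets will not consume a twofold margin.

I would quote on the sequence as written. I am confident that gels loaded with about 200,000 fixed cells will comfortably provide the required 100,000 countable cells.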